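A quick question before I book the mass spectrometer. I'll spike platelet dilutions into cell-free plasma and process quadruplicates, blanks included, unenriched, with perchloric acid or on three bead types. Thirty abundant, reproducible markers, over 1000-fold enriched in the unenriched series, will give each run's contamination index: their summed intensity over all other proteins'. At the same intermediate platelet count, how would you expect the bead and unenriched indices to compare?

I'd expect all three bead indices to be well above the unenriched one, perhaps by roughly an order of magnitude, though the factor will depend on the bead. In unenriched plasma, albumin, immunoglobulins and a few other proteins make the denominator enormous. Beads leave much of that behind while capturing platelets, their fragments and released proteins, so the same platelet count takes a much larger share of the signal.

Could choosing markers from the unenriched series mislead us, given that each bead recovers different proteins? To reverse the comparison, the beads would have to recover most of the panel less efficiently than they recover plasma protein overall. That seems unlikely for thirty abundant platelet proteins, probably including talin, filamin and myosin, especially as some arrive together in cellular material. Losing a few would shift the size of the gap without changing its direction.

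So book the time and keep the common panel. Read each series against its own blank, and expect the beads to reveal contamination at lower platelet counts.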